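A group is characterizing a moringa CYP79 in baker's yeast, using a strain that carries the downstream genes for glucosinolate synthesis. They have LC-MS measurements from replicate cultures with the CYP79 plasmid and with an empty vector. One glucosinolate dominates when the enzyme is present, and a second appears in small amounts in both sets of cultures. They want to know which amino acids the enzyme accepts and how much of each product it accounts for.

Begin with where a product comes from. The downstream enzymes convert an oxime whether the host or the CYP79 supplied it. The empty-vector mean, B, measures host production alone. The candidate mean is M = E + H, where E is the enzyme's contribution and H is host production while that enzyme is working.

Subtraction gives M − B = E − (B − H). This equals E only if H = B, yet host background can vanish when an active CYP79 is added. Subtraction can therefore fall short by all of B, however many cultures are grown.

Provided the candidate does not raise host production, H lies between zero and B. So, before sampling error:

max(0, M − B) ≤ E ≤ M.

When M = B, the enzyme may have supplied none of the product or all of it. The procedure follows from this.

1. Add a strain with an active CYP79 that does not use the amino acid in question. Match downstream genes and gene doses, and measure every product in all strains.
2. Report unsubtracted values beside both controls and the detection limits.
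3. Compare the controls. If the unrelated enzyme lowers the background, give the range above. Subtract only where background proves stable. For a product far above B, the choice hardly matters.
4. Count a significant excess over B as support, and equality as unresolved. A signal that persists with a productive candidate, while a comparably active control abolishes it, suggests weak activity. Confirm by measuring oxime formation in microsomes given only that amino acid.
5. Before ranking or excluding substrates, repeat with both the aliphatic and aromatic core pathways, since E depends on downstream conversion. Test chain elongation genes separately.

Evidence for suppression is thin and comes from highly active enzymes in Nicotiana benthamiana, so step 3 is your test of it in yeast. Weak enzymes may suppress less, which means the unrelated control cannot stand in for H. The resulting profile applies to this host and pathway and does not establish the enzyme's role in moringa.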